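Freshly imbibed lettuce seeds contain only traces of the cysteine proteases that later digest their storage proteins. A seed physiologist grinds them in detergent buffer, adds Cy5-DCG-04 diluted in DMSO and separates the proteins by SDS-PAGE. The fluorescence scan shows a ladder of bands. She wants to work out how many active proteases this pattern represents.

A band forms wherever dye has attached to protein, whether at a protease active site or elsewhere. Thus, intensity equals specific labelling plus background. The first term is limited by the few active protease molecules, while the second draws on all the abundant seed proteins. Even slow side reactions can therefore produce most of the bands.

Adding probe cannot lift that limit, so selectivity must improve. The stock is an ethyl ester, which extracts may hydrolyse poorly. Its free acid has a carboxylate that probably guides active-site binding, as in E-64.

It follows that she should make the acid beforehand, by holding 100 µM probe in 10 mM NaOH and 10% DMSO for just one hour, in darkness at room temperature. She then dilutes it 100-fold into extract at pH 5.5 with 2 mM DTT, labels for an hour, heats in reducing sample buffer and scans the gel.

Only bands blocked by a 30-minute preincubation with 10 µM E-64 count. Because the benefit in plants is inferred, she should compare both forms, with and without inhibitor, on one equally loaded gel.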